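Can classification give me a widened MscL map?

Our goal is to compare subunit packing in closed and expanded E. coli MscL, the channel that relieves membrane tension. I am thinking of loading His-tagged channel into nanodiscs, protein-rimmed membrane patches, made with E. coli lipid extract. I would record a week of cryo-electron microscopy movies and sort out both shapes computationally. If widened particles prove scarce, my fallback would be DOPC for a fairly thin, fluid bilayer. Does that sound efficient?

Best answer: Change the sample before spending that week. In nanodiscs, E. coli MscL is mostly closed in native lipids and closed in DOPC, so both choices leave little to sort. The long, saturated lipid DSPC shifts it into flattened, partly expanded states, for reasons still unresolved.

Make one DSPC batch and one DOPC batch, which will also supply your closed map. Solubilize the lipids in 50 mM sodium phosphate (pH 7.5), 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside. For each mole of channel, add one of untagged MSP1D1 scaffold and 80 of lipid. After 40 minutes at room temperature, extract detergent with Bio-Beads overnight at 4 °C and isolate loaded discs by nickel affinity.

Then compare side-view averages from two brief sessions. If they are poor or both look flat, inspect the discs. If both look closed, try lipid removal with cyclodextrin. If DSPC alone looks flat, give it most of the week and use classification to separate its differing degrees of expansion.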